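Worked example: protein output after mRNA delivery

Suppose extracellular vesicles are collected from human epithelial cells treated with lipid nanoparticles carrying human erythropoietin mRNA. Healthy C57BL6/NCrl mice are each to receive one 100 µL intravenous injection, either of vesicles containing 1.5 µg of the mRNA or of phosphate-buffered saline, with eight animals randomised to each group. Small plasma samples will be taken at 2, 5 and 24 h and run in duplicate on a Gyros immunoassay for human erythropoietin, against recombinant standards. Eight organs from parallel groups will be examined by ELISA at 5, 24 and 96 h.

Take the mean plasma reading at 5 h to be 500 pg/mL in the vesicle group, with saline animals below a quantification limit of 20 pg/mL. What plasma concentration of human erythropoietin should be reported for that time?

The reading is 25 times the quantification limit, so the question is whether something other than human erythropoietin could supply much of it, or whether the assay could substantially misread the protein.

Mouse erythropoietin is similar enough to the human protein that some antibodies cross-react. However, saline animals undergo the same injection and sampling and read below 20 pg/mL, which limits that background to under 4% of the signal. The vesicles would have to induce a large rise in mouse hormone, and the assay would have to detect it efficiently. Small blood samples from healthy mice and a single vesicle dose give little reason to expect that within 5 h.

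Plasma components, or glycosylation differences between protein made in mice and the recombinant standard, could alter recovery. Halving or doubling the result would require a substantial mismatch, whereas a sandwich assay with suitably diluted samples would normally show a modest one. Nothing given supports applying a correction.

The donor cells also translate the mRNA, so some finished erythropoietin could accompany the vesicles. With roughly 1 mL of plasma per mouse, the reading represents about 0.5 ng in circulation, and an injected amount of a few nanograms could contribute. Assaying the vesicle preparation would size that contribution. It matters when attributing all the protein to translation in the mouse, but carried-over protein is still human erythropoietin in plasma and leaves the measured concentration valid.

The value to report is a mean plasma human erythropoietin concentration of 500 pg/mL (0.5 ng/mL) at 5 h, taking the reading as already expressed for undiluted plasma, with the spread across the eight animals. The saline group should be reported as below 20 pg/mL, and nothing should be subtracted for it.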